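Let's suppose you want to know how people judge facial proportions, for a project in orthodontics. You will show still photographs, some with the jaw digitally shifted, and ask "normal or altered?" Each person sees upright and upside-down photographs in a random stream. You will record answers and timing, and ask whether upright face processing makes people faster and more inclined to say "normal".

Take a warning from talking faces. In playback-direction judgments, upright faces attract more "forward" answers and slightly quicker responses when orientations are jumbled together, but not noticeably when they're kept apart. Only the sensitivity advantage clearly appears both ways. We don't know that jumbling is the cause, or that photographs behave alike, so check yours.

Give a second group one block per orientation, half in each order, with the same participant pool, photographs, trial counts and exclusions. Test whether arrangement interacts with orientation for bias and log response time. If a gap reliably shrinks, report that it depends on your design.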